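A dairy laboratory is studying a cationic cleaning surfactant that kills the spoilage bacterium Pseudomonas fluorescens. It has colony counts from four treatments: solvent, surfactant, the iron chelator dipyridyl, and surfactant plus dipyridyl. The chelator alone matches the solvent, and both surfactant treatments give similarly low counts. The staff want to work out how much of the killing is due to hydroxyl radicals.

Start with what the counts measure. At chelator dose d, define L(d) = log10(count without surfactant / count with surfactant).

Suppose chelation prevents P logs of killing but adds H logs by interacting with the surfactant. Then L(d) = L(0) − P + H, so equal killing implies only that P = H.

Concluding that radicals do nothing requires both that H is zero and that radicals were suppressed. The chelator-only tube establishes neither, because it contains no surfactant. In membrane-stressed cells, otherwise harmless dipyridyl can raise radical signal, DNA damage and lethality. Findings differ among compounds, and cancellation is only an inference, so test this pairing directly.

The missing observable is suppression. Measure hydroxyphenyl fluorescein fluorescence by cytometry alongside counts, with and without surfactant, at 0, 250 and 500 µM dipyridyl. Use at least three independent cultures and unstained controls.

Falling signal with falling L suggests a contribution. Baseline signal with persistent L suggests radicals are dispensable. Undiminished signal permits neither conclusion.

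Finally, eliminate H by omitting the chelator and comparing aerobic with anaerobic treatment, provided untreated cells stay viable. Undiminished anaerobic killing means reactive oxygen is not required.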